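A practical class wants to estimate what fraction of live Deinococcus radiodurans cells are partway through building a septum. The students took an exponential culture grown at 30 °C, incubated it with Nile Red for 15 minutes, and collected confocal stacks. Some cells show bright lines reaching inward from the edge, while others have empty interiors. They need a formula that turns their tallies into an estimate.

A septum appears only if the dye marks it. Growing septa in this species can go unseen after a half-hour BADA pulse, which labels essentially just the outer wall. These students used Nile Red, which diffuses through membranes and reveals septa, so ordinary counting applies.

Each ingrowing septum carries membrane inward, that membrane takes up dye, and a fluorescent line results. Thus, if k of N cells contain an incomplete line, the fraction with resolvable ingrowth is p = k/N. Score each cell through its whole stack and report that proportion.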